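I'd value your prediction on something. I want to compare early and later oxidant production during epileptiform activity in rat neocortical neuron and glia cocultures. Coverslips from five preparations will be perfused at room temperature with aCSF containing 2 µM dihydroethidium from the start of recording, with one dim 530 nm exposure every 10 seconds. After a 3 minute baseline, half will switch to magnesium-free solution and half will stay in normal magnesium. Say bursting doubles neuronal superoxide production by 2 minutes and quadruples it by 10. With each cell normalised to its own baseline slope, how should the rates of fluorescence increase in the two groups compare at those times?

Oxidised dihydroethidium accumulates and binds nucleic acids, so its fluorescence slope is a reasonable measure of oxidation rate. Continuous perfusion replenishes the probe, making serious depletion unlikely over 13 minutes. Because dye arrives only when recording starts, though, loading could depress your baseline slope and inflate later ratios. It enters cells quickly, and any lag should affect both groups similarly, so fit the late, linear part of the baseline and compare against the time-matched controls.

The signal at 530 nm also includes ethidium formed independently of superoxide. Your dim, infrequent exposures should keep photo-oxidation small, but any constant background will compress the changes. For illustration, if it supplied a quarter of the baseline slope, true increases of twofold and fourfold would read as 1.75 and 3.25. It would have to dominate to hide the response.

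Bursting can also depolarise mitochondria and release accumulated ethidium, increasing fluorescence without new oxidation. With low dye concentration and only minutes of loading, that pool should be small, and it is unlikely to rival a sustained fourfold rise in production.

I would expect your normal-magnesium cells to keep a roughly constant slope, near 1 times baseline, while the magnesium-free cells curve upward, reaching roughly twice the control rate at 2 minutes and approaching four times at 10. Background oxidation may leave both figures somewhat lower, but the later difference should be clearly larger. Use local slopes around each time, since total fluorescence will differ much less.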